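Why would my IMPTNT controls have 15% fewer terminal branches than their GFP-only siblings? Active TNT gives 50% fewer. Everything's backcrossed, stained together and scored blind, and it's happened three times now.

After three blind repeats I'd treat the 15% as real. My best bet is IMPTNT itself, which isn't necessarily inert. There are three causes worth separating.

1. IMPTNT may retain some toxin activity, which would fit a small shift in the same direction as active TNT. That's unproven, and an abundant foreign protein could also impair growth nonspecifically. Both predict a deficit that needs the driver and increases with expression. Lowering expression, for example by rearing cooler, should help.

2. The extra UAS transgene may compete for GAL4, dimming GFP so that fine tips get missed, which blinding won't prevent. Compare GFP intensity in your existing stacks. If it's lower, give the controls a matching UAS load or label independently with LexA.

3. The insertion, or a linked variant that survived backcrossing, may affect branching. This predicts a deficit without GAL4, and an independent insertion should remove it.

I'd check the brightness first, then run GFP-only, GFP plus UAS-lacZ, IMPTNT and active TNT together. If lacZ also loses 15%, it's dilution or general expression load. If only IMPTNT does, test it without GAL4 using an independent label.

Your main result still stands. Show all three genotypes and report each pairwise difference with a confidence interval. The active TNT reduction is 50% against GFP-only and about 41% against IMPTNT (50 versus 85), which understates the effect if IMPTNT is partly active. If the two transgenes are at different sites, confirming with a second active insertion would strengthen the result. Before attributing it to lost activity, try Kir2.1, since TNT may also impair axon growth directly through vesicle trafficking.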